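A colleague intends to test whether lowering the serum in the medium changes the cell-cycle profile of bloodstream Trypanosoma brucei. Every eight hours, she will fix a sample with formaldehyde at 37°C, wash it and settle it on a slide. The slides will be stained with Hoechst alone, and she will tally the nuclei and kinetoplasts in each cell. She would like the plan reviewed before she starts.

Score every slide by the same rules, with the labels hidden, because deciding when a dividing kinetoplast counts as two is where bias most easily enters. Choose fields in phase contrast, focus through each cell, and classify a few hundred per sample as 1K1N, 2K1N, 2K2N or other, where K denotes kinetoplasts and N nuclei. Compare the proportions across independent cultures started at matching densities.

Fixation would need rethinking if she were using antibodies to find proteins under the VSG coat. Some of those become undetectable after direct formaldehyde treatment at 37°C, even with Triton and even though VSG and tubulin still stain. Such work calls for chilling, pelleting and resuspending the cells before fixing at 0°C.

Her readout, though, comes entirely from a small dye binding DNA. Hoechst shows both structures in warm-fixed cells, and a lost antibody signal cannot alter a count that involves no antibody. The plan is approved with the 37°C fixation as written.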